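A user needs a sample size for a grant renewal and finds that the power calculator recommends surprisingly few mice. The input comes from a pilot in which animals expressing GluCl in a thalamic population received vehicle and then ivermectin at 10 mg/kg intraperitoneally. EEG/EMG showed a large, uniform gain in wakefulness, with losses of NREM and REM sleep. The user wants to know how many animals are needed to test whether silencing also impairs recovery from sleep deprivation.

The pilot dose is the warning sign. At 10 mg/kg, ivermectin can produce these changes in mice lacking functional channels, so the calculation may be powering a study of the drug. The pilot supports no conclusion about the neurons, and no standard correction exists.

Repeat it with surgically matched β-only controls. Begin at 5 mg/kg, which appears to work without disturbing control sleep, whereas 2.5 mg/kg appears insufficient. Support for these doses is slim, so record controls for 24 hours before and at least 48 hours after dosing. Require no state shifts, with confidence intervals excluding the effect sought. Verify silencing electrophysiologically on day two in two-subunit mice.

Give both groups vehicle and then ivermectin at one circadian time, and analyze four days by day and lighting phase. Subtract the control response from the two-subunit response, each measured against vehicle. Power the grant for this group × treatment interaction, using the new variances and the smallest worthwhile effect. Budget for dosed controls under deprivation too, because ivermectin might alter recovery.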